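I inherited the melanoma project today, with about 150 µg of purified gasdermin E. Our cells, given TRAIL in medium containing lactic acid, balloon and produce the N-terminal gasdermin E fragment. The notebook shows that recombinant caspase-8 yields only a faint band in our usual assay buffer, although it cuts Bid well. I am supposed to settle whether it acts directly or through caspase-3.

A dose series would use up my protein in a buffer that may not resemble these cells, since lactic acid can lower their internal pH. Caspase-8 handles gasdermin E much better at pH 6.5 than under standard conditions, and good Bid cleavage would never warn me of that.

So pH comes first. I'll adjust MES/HEPES assay buffer to 7.4, 7.0 and 6.5 at 37 °C, then incubate 2 µM substrate with and without 100 nM enzyme. Samples from 0, 30 and 120 minutes will let me compare fractions cleaved side by side. At 6.5, both a caspase inhibitor and the D270A mutation should erase the band. At the two extremes, I'll also run caspase-8 on Bid and caspase-3 on gasdermin E to check specificity.

The cellular fragment cannot identify its maker, because both enzymes use Asp270. I'll measure intracellular pH during treatment, match the assay to it and knock down each caspase separately. Caspase-8 seems to bypass caspase-3 in acidified cells, but support is limited, so I need those knockdowns.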